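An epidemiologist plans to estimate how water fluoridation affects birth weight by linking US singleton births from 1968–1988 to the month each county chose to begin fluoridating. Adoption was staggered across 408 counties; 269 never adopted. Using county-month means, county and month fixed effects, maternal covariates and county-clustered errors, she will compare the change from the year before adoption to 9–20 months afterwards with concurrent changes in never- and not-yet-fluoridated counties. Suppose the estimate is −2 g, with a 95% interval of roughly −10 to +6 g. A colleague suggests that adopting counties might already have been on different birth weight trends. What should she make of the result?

Let's draw two lines, one for adopters and one for comparison counties. County effects remove the gap between them, and month effects remove whatever moves them together. The colleague is asking whether their slopes differ, which is fair, because counties chose when to fluoridate and could have been improving in other ways.

How different would the slopes need to be? We are comparing the year before adoption with months 9–20 afterwards, so the midpoints are about 20 months apart. To turn a true 20 g loss into our −2 g, adopters would need to gain an extra 18 g over that span, or roughly 11 g a year. US mean birth weight was rising by roughly a few grams a year in this period. We would therefore need a difference in trends several times the whole national trend, after maternal adjustment, lined up with 408 staggered start dates and nearly cancelling the effect. That is unlikely. A more plausible difference of 1 g a year moves our estimate by under 2 g, well inside the interval. We can check by plotting the pre-adoption estimates over several years.

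We should also ask who actually got the water. Counties can contain several water systems, so we are measuring the effect of county adoption. If coverage rose by a third, for illustration, the estimate and interval per newly supplied mother would be about three times as large. That limits what we say about individuals but leaves the policy comparison intact.

So she should read this as an informative null. Starting fluoridation produced no detectable change in county mean birth weight, and the data weigh against losses much beyond 10 g, about 0.3% of a typical birth weight, or gains much beyond 6 g. Unless the pre-adoption plot shows unexpectedly steep divergence, the colleague's suggestion does not change that conclusion.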